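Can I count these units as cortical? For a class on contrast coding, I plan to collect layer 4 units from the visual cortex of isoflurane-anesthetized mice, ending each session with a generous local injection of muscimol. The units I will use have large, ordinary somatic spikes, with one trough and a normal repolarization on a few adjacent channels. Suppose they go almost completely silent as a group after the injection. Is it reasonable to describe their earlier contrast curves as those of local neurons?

Yes. Ordinary somatic waveforms together with near-total silencing are just what you expect from local neurons.

There is a situation in which a falling rate misleads. Thalamocortical axons recorded in anesthetized mouse visual cortex lose about 80% of their firing, on average, after a large cortical dose of muscimol. Results vary between laboratories, so anyone hunting for those axons should check the effect in their own setup. Calling every suppressed unit cortical would mislabel real axons. The units at risk are small, multipeaked or widespread, particularly those with a slow second peak across many channels. When such a unit keeps firing among nearly silent neighbors, it is a putative axon, and you confirm it by silencing the thalamus while the cortex is still quiet.

Your units have large, compact somatic spikes, so that concern does not apply, and you have no need for a thalamic injection. Run your normal isolation and stability checks, fit the contrast curves from before the drug, and report the population as cortical.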